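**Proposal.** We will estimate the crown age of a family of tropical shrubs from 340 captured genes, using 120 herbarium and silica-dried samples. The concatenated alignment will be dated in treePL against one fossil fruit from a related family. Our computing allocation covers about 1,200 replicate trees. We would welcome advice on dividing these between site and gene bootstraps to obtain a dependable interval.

**Review.** Both schemes start downstream of the same processing decisions. Wherever that happens, extra repeats sharpen an estimate without testing what it is conditional on. Peptide modellers meet this when simulation after simulation gives one incorrect conformation, because the protocol never carries the molecule over a barrier. It takes a changed protocol to show the error.

Your site and gene bootstraps would inherit one assembly, one alignment and one rule for admitting poor herbarium samples. They could agree with each other, and on the backbone, while both gave intervals that were much too tight. You would have spent the allocation on what may be the smaller uncertainty.

Processing alone can shift a treePL crown age by more than half, and tightening the sample filter can take off nearly a third. The evidence is limited to one family, so I cannot predict your direction. Divide the allocation among six matrices instead: conventional and codon-aware alignments, each requiring 15%, 50% or 80% of genes per sample. Give each its own branch lengths, smoothing cross-validation and 150 bootstraps, with the fossil unchanged. Reserve the remainder for tracing disagreements one step at a time, and promise a sensitivity range across matrices as your main result.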